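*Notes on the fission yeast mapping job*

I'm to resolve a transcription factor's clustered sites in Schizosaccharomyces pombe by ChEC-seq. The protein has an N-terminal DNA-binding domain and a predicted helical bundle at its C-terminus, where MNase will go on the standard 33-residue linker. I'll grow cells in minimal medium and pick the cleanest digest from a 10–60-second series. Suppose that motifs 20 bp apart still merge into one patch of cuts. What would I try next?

Overdigestion would be most people's first thought, but I'll already have picked the best of several brief digests.

What I need to think about is that I'm locating one object by marks made by another, tied to it. It's tempting to pull the tie tighter. Yet that draws the marker towards the knot, and the knot needn't be near the target. If it is held well clear, the marks may simply stop.

My knot is at the end of that helical bundle, whose position relative to DNA I don't know. Trimming could cost me the signal, and I might mistake the loss for poor binding. In budding yeast, an eight-residue linker leaves Abf1 and Reb1 patterns essentially unaltered and C-terminally tagged Rap1 without detectable cuts, probably through insufficient reach. That is thin evidence from another species, so for my protein it's a risk to check.

I'll therefore keep all 33 residues and try the N-terminus, next to the DNA-binding domain. Changing ends can change the pattern, though I can't say that it will narrow. I'll confirm that this fusion still functions and cuts on adding calcium. For each end, I'll average cuts around strong, isolated motifs in one orientation, and use that profile with single-motif mutations to untangle the clusters. Any short version gets tested only beside its long counterpart.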